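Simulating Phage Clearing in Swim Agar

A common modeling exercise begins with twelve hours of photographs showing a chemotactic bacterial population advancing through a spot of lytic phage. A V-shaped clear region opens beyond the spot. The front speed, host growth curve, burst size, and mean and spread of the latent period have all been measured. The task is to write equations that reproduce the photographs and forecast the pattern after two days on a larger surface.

Two choices matter most in the reaction-diffusion-advection model. First, give nutrient R and attractant a separate fields. Second, divide infection into L ≈ 1/CV² sequential stages, where CV is the latent period's coefficient of variation. A CV of 0.25 calls for 16 stages.

A merged resource or single exponential stage can match the early V and wrongly prolong it. On agar, attractant spared by killing can pull the flanks together, leaving a narrow traveling infection.

Let infected cells swim and consume without dividing. Use the drift χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ is chemotactic responsiveness and a₋ and a₊ are the sensing limits. With f = R/(R+K), where K is the growth half-saturation constant, set the lysis rate to ηf and burst size to 1+βf. Here η and β set the nutrient-rich values, and f restrains clearing behind the front. Smoothly disable phage reactions below one virion per grid cell.

Fit χ and bacterial diffusion to front speed. Check successive front shapes over about 48 hours on a 24-cm plate, then predict another geometry without refitting.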